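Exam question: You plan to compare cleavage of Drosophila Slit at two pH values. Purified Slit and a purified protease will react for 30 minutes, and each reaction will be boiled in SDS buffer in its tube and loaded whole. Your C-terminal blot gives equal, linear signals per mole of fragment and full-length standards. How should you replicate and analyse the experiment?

Model answer: The analysis compares a product with its precursor, which misleads if preparation discards one preferentially. In embryo lysates, Slit's C-terminal recovery needs checking, since labs variously find the fragment near 80 kDa without collagenase or near 40 kDa after it, for unknown reasons. A missing band there cannot measure cleavage.

Such a loss requires a fraction that never reaches the gel. These reactions contain no tissue matrix and are loaded entire, and the standards establish equal detection, so the ordinary ratio is valid.

Run both pH values together on, say, four days, with fresh reactions each day. For each lane, divide fragment by fragment plus full-length signal. Report the mean paired difference with its confidence interval.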